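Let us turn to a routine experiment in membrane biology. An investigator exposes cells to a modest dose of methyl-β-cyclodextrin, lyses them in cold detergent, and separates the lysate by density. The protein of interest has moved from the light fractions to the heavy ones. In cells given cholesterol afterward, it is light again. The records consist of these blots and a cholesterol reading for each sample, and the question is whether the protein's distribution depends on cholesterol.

A lipid biochemist would notice at once that only one lipid was measured, although the reagent extracts several. Under mild conditions, the shares of phosphatidylcholine and sphingolipids can shrink, and proteins can shift, with no evident decline in bulk cholesterol. Rescue remains possible, perhaps because cholesterol can reorder a membrane that has lost something else. Neither observation identifies what was taken.

Support for this pattern is limited, and results conflict across laboratories. Similar doses often do remove plenty of cholesterol, and bulk assays can miss losses at the cell surface. You must therefore test your own system.

Begin with four conditions: vehicle, treatment, add-back, and recovery for the same time without added cholesterol. Grow these alongside the gradient cultures, and perform at least three independent experiments.

Next, wash and break the cells without detergent, clear the nuclei, and spin for one hour at 100,000 × g. Determine protein and cholesterol in the pellet. Blot for total target and flotillin, so that disappearance isn't mistaken for relocation.

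Then make the decisive measurement. From chloroform–methanol extracts of all four conditions, quantify sphingolipids and phosphatidylcholine, either on thin-layer plates with standards and linear-range densitometry or by mass spectrometry. Work per milligram of protein, since each lipid's percentage depends on all the others. Fractional loss equals 1 − treated/vehicle.

Run the gradients even when cholesterol is flat, and calculate the light fractions' share of total signal for target and flotillin.

Finally, match the claim to the lipids. Cholesterol loss is a supported explanation when cholesterol alone declines and add-back normalizes both its level and the distribution. With other lipids depleted or unmeasured, claim only cyclodextrin sensitivity reversed by cholesterol loading. Suspect compensation if add-back overshoots or leaves other classes low, and seek confirmation by inhibiting cholesterol synthesis. Whether relocation changes the protein's function requires a separate test.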